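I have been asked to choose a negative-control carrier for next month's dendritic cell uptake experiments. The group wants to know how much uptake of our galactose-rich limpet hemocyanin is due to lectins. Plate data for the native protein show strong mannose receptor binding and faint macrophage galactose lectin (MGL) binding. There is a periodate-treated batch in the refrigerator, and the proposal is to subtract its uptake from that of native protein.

That subtraction assumes the treated batch has lost its lectin ligands, but I expect it to bind MGL better than before. Periodate needs vicinal diols, which 3-substituted galactose and GalNAc lack. Destroying outer sugars should cost me mannose receptor binding while possibly opening access to those survivors. The cells could swap one entry route for another, and I would misread steady uptake as lectin independence.

So I first need a plate comparing native, mock-treated, oxidized, and PNGase F-treated carrier against each receptor. I'll include several periodate doses, since exposure is only a plausible mechanism and our conditions may behave differently. If MGL binding climbs, I'll reduce residual aldehydes, check that EDTA and GalNAc suppress it, and test an oxidized nonbinding glycoprotein for stickiness.

Could the digest be my blank instead? Probably not, because it retains O-glycans and core α1-3-fucosylated N-glycans, and I expect its MGL binding to stay put. Digestion can also split oligomers, while periodate crosslinks them, and either could alter uptake.

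I'll recommend measuring native carrier uptake with and without receptor blockade.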